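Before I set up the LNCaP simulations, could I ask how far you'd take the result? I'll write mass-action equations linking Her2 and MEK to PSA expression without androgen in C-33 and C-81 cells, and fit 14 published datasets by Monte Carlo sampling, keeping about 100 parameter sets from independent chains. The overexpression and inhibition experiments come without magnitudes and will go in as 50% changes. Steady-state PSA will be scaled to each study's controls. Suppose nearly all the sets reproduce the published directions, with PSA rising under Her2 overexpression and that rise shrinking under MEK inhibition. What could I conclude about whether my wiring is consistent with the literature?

If I imagine this conclusion turning out wrong even though the fits looked good, my first suspect is the 50% assumption, since no fitting diagnostic can reveal the real perturbation sizes. Actual Her2 overexpression might be severalfold, and MEK inhibition might be nearly complete. The fitted rate constants would absorb that mismatch, so the inferred sensitivities could be well off.

But would it change the directions? For that, the response would have to reverse somewhere between the assumed and real perturbations, through strong feedback or sequestration, for example. In an essentially activating route from Her2 through MEK to PSA, a larger perturbation usually changes the size of the response and preserves its sign. I therefore think it is unlikely to overturn a qualitative result. Rerunning the ensemble with, say, twofold and fivefold Her2 and 90% MEK inhibition would check that cheaply. Scaling to each study's controls also preserves direction.

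My other concern is that I would be judging the model on the observations used to fit it. A flexible mass-action network can accommodate many results, and different wirings could give the same directions. Agreement among about 100 fitted sets is therefore not 100 independent confirmations. That would matter greatly for a claim that the mechanism is correct or unique, but consistency only requires that the wiring can reproduce the observations together with plausible parameters.

So I would conclude that your wiring is qualitatively consistent with the literature you included: it can produce an androgen-independent rise in PSA with Her2 that depends at least partly on MEK, across nearly all the retained parameter sets. I would state the 50% assumption and stop short of claiming effect sizes, identified rate constants or the exclusion of other routes. Going further would require predicting withheld experiments or outperforming alternative wirings.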